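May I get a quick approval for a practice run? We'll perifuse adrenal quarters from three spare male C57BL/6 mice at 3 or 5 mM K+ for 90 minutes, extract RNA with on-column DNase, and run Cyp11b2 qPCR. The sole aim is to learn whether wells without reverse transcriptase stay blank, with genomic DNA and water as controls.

Using whichever animals are spare can undermine an experiment that needs their tissue to respond, since a missing response leaves nothing to measure or inhibit. For unknown reasons, male fragments seem not to induce Cyp11b2 with this step, while female fragments roughly double it, which is why induction assays use females.

Your samples may well show no induction, but you are asking about DNA carryover. A cell holds the same genomic copies of Cyp11b2 whether or not transcription rises, so the answer is unaffected.

Go ahead with the males. The extraction passes if the genomic control amplifies while the water and the wells without reverse transcriptase remain blank.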